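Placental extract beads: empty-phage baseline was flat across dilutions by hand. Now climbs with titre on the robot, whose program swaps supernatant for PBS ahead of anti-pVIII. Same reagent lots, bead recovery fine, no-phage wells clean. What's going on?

Most likely it is the swap itself, assuming that by hand you added anti-pVIII straight to the beads and supernatant. Some phage stick to the extract, more so at high titre. Free phage probably soak up excess antibody, so removing them leaves more to stain the stuck ones. Clean no-phage wells fit this, and argue against the antibody itself sticking.

Delete the swap, add anti-pVIII directly at your manual concentration, and wash only afterwards, before the secondary.

If you also washed first by hand, suspect carryover: a single exchange leaving 10 µl from 200 µl retains 5% of the phage, which anti-pVIII may crosslink onto the beads. In that case, add three washes with 200 µl of PBS containing 0.05% Tween 20 before the antibody, fully resuspending off the magnet each time. Set the aspiration height to leave as little as possible, and move the beads to a fresh blocked plate on the last wash, since phage also stick to the wells.

The next candidate is the plain PBS. If your manual buffer contained Tween or BSA, losing it lets phage cling to the extract, so match that recipe. Less likely, the robot mixes too gently or leaves beads sitting in phage for longer, which calls for stronger mixing and your manual timings.

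To separate these, run one empty-phage dilution series five ways: by hand, on the current program, on the robot without the swap, with three robot PBS washes, and with three robot PBS-Tween washes. If dropping the swap flattens it, keep that program. If extra PBS washes do, it was carryover. If only Tween does, it was sticking. If only the manual series is flat, watch a cycle for pellets that never disperse and check the waiting times. Include a known binder, if you have one, since both free phage and extra washes can dim real signal. A dummy run with dye will also show you the residual volume in minutes.

If the slope persists, do that step by hand and let the robot handle the rest, or dilute the supernatants into the range where the baseline is still flat. Retest any hits already called on the robot against empty phage at matched titre, because good producers could have passed as binders.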